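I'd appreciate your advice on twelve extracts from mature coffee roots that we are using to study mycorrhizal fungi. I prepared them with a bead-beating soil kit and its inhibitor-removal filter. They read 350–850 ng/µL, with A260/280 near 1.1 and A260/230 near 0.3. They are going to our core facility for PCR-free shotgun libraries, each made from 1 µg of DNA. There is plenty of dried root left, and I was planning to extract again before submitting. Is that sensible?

Yes, go ahead and extract again. Poor ratios can lead people to discard usable root DNA when the goal is an endpoint PCR band from a short, multicopy target. In that assay the extract is heavily diluted, and a trace of template is enough.

Your libraries are PCR-free and need a full microgram. You cannot dilute the contaminants away while keeping that input, and they may interfere with end repair and ligation. They probably inflate your concentration readings too. The usual purity checks apply, and a successful trial PCR would not show that these extracts are suitable.

Repeat the kit extraction with a predigestion using proteinase K and β-mercaptoethanol, allowing 2–3 hours. Measure the DNA with a fluorescent assay for double-stranded DNA, and check fragment size. Compare the results with the facility's requirements, which are commonly an A260/280 of about 1.8–2.0 and an A260/230 near 2. Predigestion may leave the second ratio short, so process two samples first and add a cleanup if needed. Submit the preps once they meet the specification.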